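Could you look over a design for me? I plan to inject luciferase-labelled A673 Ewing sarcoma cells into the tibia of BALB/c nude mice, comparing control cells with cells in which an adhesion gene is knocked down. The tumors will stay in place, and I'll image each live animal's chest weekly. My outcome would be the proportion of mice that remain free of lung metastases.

Add terminal lung histology. When A673 tumors are grown in muscle and removed, BALB/c nudes develop microscopic lung metastases that imaging misses, whereas athymic nudes develop larger ones that glow after excision. If your tibial model shares that blind spot, dark chests could conceal a knockdown effect.

Findings vary among laboratories, so pilot about ten control mice. Confirm that the cells emit light, image the chests and excised lungs, and examine every lung on hematoxylin and eosin sections. If mice with dark chests have metastases, compare your groups by histology.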